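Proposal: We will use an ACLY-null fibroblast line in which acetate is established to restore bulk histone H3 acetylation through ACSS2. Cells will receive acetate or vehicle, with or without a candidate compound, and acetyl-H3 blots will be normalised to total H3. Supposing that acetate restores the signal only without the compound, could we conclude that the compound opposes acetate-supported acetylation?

Review: Unequal loading could mimic this, but normalising to H3 covers it. The design also relies on one metabolic source covering for another, which can fail, probably when they fill different pools. Airway cells with impaired citrate export lose still more ciliation on ACSS2 and acetate, despite extra acetyl-CoA, and regain some with citrate and its transporter.

That failure requires an outcome which the substitute cannot support. In your line, acetate is already known to support the very outcome you will measure.

The conclusion would therefore stand. Run the four conditions as written, in independent cultures, and report the effect on bulk H3 acetylation. You don't need a citrate arm.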